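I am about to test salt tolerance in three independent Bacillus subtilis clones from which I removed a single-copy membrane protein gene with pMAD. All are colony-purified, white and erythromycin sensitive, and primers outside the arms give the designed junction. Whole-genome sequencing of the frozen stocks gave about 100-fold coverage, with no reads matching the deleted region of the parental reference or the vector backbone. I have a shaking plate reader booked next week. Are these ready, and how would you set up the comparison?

A junction PCR describes only the native locus, so it cannot show that a gene has left the genome. That matters when junctions and vector markers are the only evidence, because pMAD clones can acquire a copy of the target elsewhere. Your sequencing, however, sampled the whole genome deeply. A copy at any location would have produced reads matching the deleted region, and there are none. The clones are ready, and a PCR inside the deleted sequence is unnecessary.

Set up the usual growth comparison.

1. Streak the three sequenced stocks and their direct parent on the same day, so that all start from colonies of equal age.
2. Grow starter cultures to mid-exponential phase in a defined medium. Rich media supply protective solutes such as glycine betaine, which can obscure salt sensitivity.
3. Dilute each culture to the same starting OD600, around 0.05, in that medium with 0, 0.4, 0.8 or 1.2 M added NaCl.
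4. Fill three wells per strain and condition, spread the strains across the plate, and include medium blanks. Fill the outer wells with water to limit evaporation.
5. Shake at 37 °C and read every ten minutes for at least 24 hours, extending the run if the high-salt cultures are still growing.
6. Subtract the blanks and take the growth rate as the slope of ln(OD600) against time during exponential growth. Divide each strain's rate in salt by its rate without added salt, which separates salt sensitivity from generally slow growth.
7. Repeat on three days with fresh cultures, and treat cultures as the replicates after averaging their wells.

A defect shared by all three clones supports a role in salt tolerance, which complementation can confirm. If they match the parent, report that the gene is dispensable under these conditions.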